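Dear student,

A small bump on an electrophoresis trace can look like a distinct population of long DNA repeats. Amplify the same DNA afresh and it may move or vanish, possibly because few long molecules get copied. Rerunning the first product would never tell you.

Similarly, simulating one protein many times can make one model of atomic forces seem securely better than another. Change the protein and the ranking may reverse. In both cases, the repeats leave a major source of variation untouched.

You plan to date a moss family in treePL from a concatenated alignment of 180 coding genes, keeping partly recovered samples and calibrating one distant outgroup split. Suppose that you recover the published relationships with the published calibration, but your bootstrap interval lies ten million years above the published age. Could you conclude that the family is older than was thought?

Your bootstraps never revisit how the matrix was made, so they omit whatever those choices contribute. That matrix is your single PCR product, or your single protein. You might present a difference between pipelines as a discovery about mosses.

In flowering plants, processing alone can dominate an age's uncertainty despite matching trees. I only suspect this in mosses, so please check. Run your data through the earlier authors' pipeline and your own, including a codon-aware alignment. Require 15%, 50% and 80% of genes per sample in turn, and re-estimate branch lengths, smoothing and dates with the calibration fixed. Report the spread as a sensitivity range, and if it includes the published age, say that the revision depends on processing.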